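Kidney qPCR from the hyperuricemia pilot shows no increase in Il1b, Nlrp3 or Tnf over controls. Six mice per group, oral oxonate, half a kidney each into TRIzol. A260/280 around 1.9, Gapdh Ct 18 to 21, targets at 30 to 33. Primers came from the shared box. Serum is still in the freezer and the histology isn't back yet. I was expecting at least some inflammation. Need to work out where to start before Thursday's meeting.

Start with serum urate, because oral oxonate alone may raise it too little or too briefly to inflame kidneys. In ICR mice, a course of one to three days can leave it near baseline four hours after dosing. Results vary between labs and regimens, so check yours.

1. Assay both groups, adding creatinine, and check the interval between dosing and bleeding, since urate falls within hours. If urate is flat, pilot sampling at one, two, four and eight hours. If induction failed, add hypoxanthine or inosine next time, or try seven days of oxonate if your course was shorter.
2. Check the qPCR. Gapdh spans roughly eightfold, and targets at 30 to 33 are noisy. Inspect melt curves, then rerun with equal DNase-treated RNA, a second reference gene and no-RT controls. Test the shared primers on LPS-stimulated mouse macrophage cDNA, replacing any that fail.
3. If both pass, add Havcr1, Lcn2 and Ccl2 for milder injury. Normal results and histology would support a true negative.

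For Thursday, bring the urate results and call the inflammation finding provisional.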